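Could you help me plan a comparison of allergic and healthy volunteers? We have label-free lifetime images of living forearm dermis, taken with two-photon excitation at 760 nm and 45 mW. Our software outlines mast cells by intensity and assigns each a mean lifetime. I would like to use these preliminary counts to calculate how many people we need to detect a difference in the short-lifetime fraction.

Recount with settings chosen for long-lifetime cells before calculating a sample size. Although they are the brighter group in unsensitized cultures, in skin their short-lifetime neighbors outshine them roughly 2.5- to 2.7-fold. Outlining by intensity therefore probably inflates your short-lifetime fraction.

Image some fields in both cohorts at your usual settings, then with nearly triple the exposure and a lower threshold, leaving power unchanged. If the long-lifetime share grows, adopt the more sensitive settings and take your baseline and variance from them. Evidence in allergic skin is limited, so measure the brightness ratio in each cohort.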